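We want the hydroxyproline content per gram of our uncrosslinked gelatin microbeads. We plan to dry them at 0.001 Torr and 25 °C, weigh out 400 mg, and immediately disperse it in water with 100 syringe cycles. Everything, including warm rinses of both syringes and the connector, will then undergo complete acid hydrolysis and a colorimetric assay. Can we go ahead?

Brief mixing straight from the dry state can make a result depend on how fast a powder wets. These beads hydrate slowly after high vacuum and give a softer gel, probably because shear comes before their surfaces can stick. Your paste may well be runnier than one made from air-dried beads.

For that to mislead you, though, the measurement would have to depend on bonding between beads. You recover the entire portion and break it down to amino acids, so a soft paste and a stiff one yield the same hydroxyproline. Go ahead with the drying and mixing as written.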